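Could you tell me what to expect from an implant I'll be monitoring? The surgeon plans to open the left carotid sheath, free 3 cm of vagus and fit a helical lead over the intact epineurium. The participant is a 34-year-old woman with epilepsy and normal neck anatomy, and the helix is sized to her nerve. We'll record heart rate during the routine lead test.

Compression is the usual fear, but a correctly sized helix answers that.

The more interesting point is that you're enclosing a structure without looking inside its covering. An electrode can excite whatever shares that covering, so a hidden neighbour with the opposite action can reverse the response. In rhesus macaques, the sympathetic trunk can adjoin or merge with the vagus, and cuffing both may speed the heart. There, the trunk has to be separated first.

That requires the two nerves to travel together, however, and your participant is human. Her sympathetic trunk lies behind the carotid sheath, outside the tissue being encircled. Expect little or no change in heart rate, with the usual watch for rare marked slowing. Keep the epineurium intact, seat the contacts and anchor, and run the lead test as planned.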